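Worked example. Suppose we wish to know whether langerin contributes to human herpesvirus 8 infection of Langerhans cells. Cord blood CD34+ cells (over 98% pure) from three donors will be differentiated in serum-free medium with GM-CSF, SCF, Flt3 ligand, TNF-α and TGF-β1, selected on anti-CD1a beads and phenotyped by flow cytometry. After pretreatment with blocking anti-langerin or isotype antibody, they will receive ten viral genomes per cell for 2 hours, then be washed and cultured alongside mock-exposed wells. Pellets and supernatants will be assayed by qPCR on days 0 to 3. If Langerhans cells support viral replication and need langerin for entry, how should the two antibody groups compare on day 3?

I'll follow the viral DNA, starting with ten genomes per cell. Much of it leaves in the washes, while some stays on the surface or is internalised. That remainder can be degraded, shed into the medium or delivered to the nucleus. Could leftover inoculum pass for infection? It could give a day 0 signal, perhaps lower with anti-langerin, but it cannot raise the total in pellet plus supernatant. A clear increase over that baseline requires new synthesis.

Next I ask which cells do the copying. CD34+ cultures can yield dermal-type dendritic cells, some expressing CD1a, and these could pass the bead selection and admit virus through DC-SIGN. To hide the antibody effect, they would have to make a large share of the DNA. At a few percent of the culture, each would need roughly tens of times the output of a Langerhans cell. Serum-free medium with TGF-β1 and no IL-4 favours Langerhans cells and gives little DC-SIGN expression, and langerin and DC-SIGN staining during phenotyping would reveal a substantial contaminant. I would expect at most a small background in both groups.

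Finally, newly made genomes either stay in the cells or leave in virions and debris. A pellet alone could understate production as cells release virus or die, but both fractions are being collected. I would add them as copies per well, allowing for any medium removed.

So, on the stated assumptions, I expect substantially more viral DNA in the isotype group on day 3, with the total rising above day 0 and DNA accumulating in the supernatant. The anti-langerin group should stay near its post-wash baseline or decline, with perhaps a small rise from incomplete blockade, and mock wells should be negative.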